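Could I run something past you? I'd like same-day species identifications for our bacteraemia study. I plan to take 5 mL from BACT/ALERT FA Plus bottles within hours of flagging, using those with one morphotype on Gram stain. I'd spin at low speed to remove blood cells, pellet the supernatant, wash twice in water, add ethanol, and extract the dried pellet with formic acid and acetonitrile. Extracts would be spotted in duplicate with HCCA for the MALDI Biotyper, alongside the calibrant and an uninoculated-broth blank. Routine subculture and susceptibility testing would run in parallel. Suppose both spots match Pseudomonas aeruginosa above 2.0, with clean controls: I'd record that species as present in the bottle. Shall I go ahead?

Let's follow what travels from the bottle to the target along with the bacteria. FA Plus bottles contain adsorbent beads to neutralise antibiotics, so we might worry about carryover. Fine charcoal would be troublesome because it pellets with bacteria and spoils spectra, but these polymer beads are large and should settle with the blood cells in the slow spin. Some bacteria will go down too, which mainly risks a weak spectrum rather than a wrong name.

Next come haemoglobin, salts and the anticoagulant, which can add peaks or suppress ionisation. The water washes dilute the soluble material and burst remaining red cells. Could they also burst our organism? Fragile species may suffer, but P. aeruginosa generally tolerates brief washing, and we need its proteins rather than its viability. The broth blank contains no blood, so it cannot model that background, but human proteins are very unlikely to mimic a Pseudomonas fingerprint above 2.0.

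Ethanol precipitates proteins as well as killing cells, which helps us because we keep the pellet. Formic acid can modify proteins on prolonged exposure, but this is essentially the extraction used to build the reference library, so our spectra should be comparable. Dead organisms in the medium are also an unlikely source of a match, since MALDI needs substantial biomass and the blank checks for that.

Finally, one Gram morphotype could conceal two different Gram-negative rods, and the spectrum may show only the dominant one. That would matter if we claimed a pure culture, but you are recording only that this species is present. The parallel subculture should reveal companions and supplies the susceptibilities.

I would go ahead as planned. With two matching spots and clean controls, I am confident that the risk of wrongly recording P. aeruginosa as present in the bottle is low.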